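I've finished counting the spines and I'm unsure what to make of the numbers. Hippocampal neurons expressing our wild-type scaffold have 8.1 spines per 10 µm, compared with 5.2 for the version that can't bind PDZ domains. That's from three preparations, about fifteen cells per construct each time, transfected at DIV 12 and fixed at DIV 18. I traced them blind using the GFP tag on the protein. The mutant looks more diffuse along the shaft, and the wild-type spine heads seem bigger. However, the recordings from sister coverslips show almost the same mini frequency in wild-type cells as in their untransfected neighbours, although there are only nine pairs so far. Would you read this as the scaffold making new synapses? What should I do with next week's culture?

Not yet. My main concern is that you traced spines using the tagged protein. Wild-type scaffold concentrates in spines, making them easier to see and their heads look bigger, while a diffuse mutant leaves them undercounted. Without a neutral control, you also can't tell whether wild-type adds spines or the mutant removes them. The mutant keeps its other binding domains and might draw partners away from synapses, which would also fit your unchanged wild-type minis.

Nine pairs is too few to exclude a change in something as variable as mini frequency. Extra spines could also lack presynaptic partners or be AMPA-silent.

Next week, I'd keep the same timing and do the following:

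- Cotransfect a cell fill such as mCherry with wild-type, mutant or GFP alone. Trace blind in the red channel only, using cells with similar scaffold expression, and compare each construct with GFP.
- Stain for VGLUT1 or bassoon, plus Homer1 if channels allow, and count spines with apposed puncta.
- Build towards 15 to 20 pairs per construct across three preparations, measuring amplitude too and accounting for preparation in the statistics.

If the difference vanishes with the fill, it was localisation. If wild-type matches GFP and the mutant falls below it, the mutant is reducing spine density. More innervated spines than in GFP controls would support extra synapses. If minis still stay flat, test for silent synapses with surface GluA1 staining or evoked AMPA/NMDA ratios.

Any spare fixed coverslips could give you an early look at presynaptic contacts this week.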